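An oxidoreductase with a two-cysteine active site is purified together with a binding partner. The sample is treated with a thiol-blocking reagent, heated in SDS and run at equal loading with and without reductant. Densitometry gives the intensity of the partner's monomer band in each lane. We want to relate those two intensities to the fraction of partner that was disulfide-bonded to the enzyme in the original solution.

Let f be the linked fraction and s the share of bonds surviving denaturation. Nonreduced monomer divided by reduced monomer equals 1 − fs, so one minus that ratio gives fs, a lower bound on f.

The enzyme's second, resolving cysteine, apparently buried, can escape blocking and cleave most links during unfolding. Extra blocker or time therefore need not raise s. Mutating that cysteine to alanine should, so process that mutant alongside. Report both values with the co-purifying molar ratio from a reducing gel, since the mutation may also raise f.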